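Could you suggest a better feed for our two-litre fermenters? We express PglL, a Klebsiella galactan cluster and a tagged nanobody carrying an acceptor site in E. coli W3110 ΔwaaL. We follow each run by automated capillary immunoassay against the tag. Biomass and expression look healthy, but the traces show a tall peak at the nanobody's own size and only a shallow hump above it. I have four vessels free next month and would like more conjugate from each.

Use those vessels to test the host first. W3110 makes no O-antigen, yet it retains O-antigen genes that can suppress glycosylation even without WaaL. Changing the feed leaves them in place.

1. Integrate unsaturated, baseline-corrected traces. Conversion is the entire hump's area divided by the combined area of the hump and unmodified peak. Check the hump with galactan antiserum and a PglL-free control. Some hosts like yours convert well and need no editing.

2. Establish that the galactan is made by immunostaining a WaaL-positive strain carrying the cluster.

3. If conversion is as poor as it sounds, remove wbbH through wbbL by lambda Red recombination and excise the marker. Preserve wecA and anything else your pathway borrows.

4. Run two vessels per strain with matching plasmids, feed and induction. Compare conversion and purified conjugate sugar per litre, since reduced nanobody expression could flatter the ratio.

Gains can be around tenfold for PglL with O2 galactan in flasks, but may not carry over to your fermenters. If both strains disappoint, investigate glycan supply and expression balance.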